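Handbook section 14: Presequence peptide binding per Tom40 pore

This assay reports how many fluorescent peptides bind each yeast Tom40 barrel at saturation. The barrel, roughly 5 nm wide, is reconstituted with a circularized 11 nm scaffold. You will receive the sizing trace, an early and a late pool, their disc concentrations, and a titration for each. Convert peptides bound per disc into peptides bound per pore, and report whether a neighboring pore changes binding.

1. Measure the pores per disc in each pool before dividing by that number. Count barrels in separate cryo-EM class averages, because swapping one and two halves one answer and doubles the other, distorting their ratio fourfold.

2. Until then, pencil in two pores for the late pool. The closed belt limits the perimeter, so another barrel displaces lipid and can make the particle more compact. This order has little direct documentation and may fail with bulky soluble domains or aggregates.

3. Check the crowding, since roomy discs may run normally. Remaining lipids are N = 2(A − nP)/0.6 for n pores, with bilayer area A about 64 nm² and footprint P about 20 nm². A second pore cuts roughly 145 lipids to 80.

4. Do not borrow a count from a smaller scaffold's trace, because its one-pore discs can co-elute with your two-pore discs.

5. Cross-check by calibrated densitometry. Each disc has two belts, so n is twice the Tom40-to-scaffold molar ratio. Then divide peptides per disc by the confirmed n.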